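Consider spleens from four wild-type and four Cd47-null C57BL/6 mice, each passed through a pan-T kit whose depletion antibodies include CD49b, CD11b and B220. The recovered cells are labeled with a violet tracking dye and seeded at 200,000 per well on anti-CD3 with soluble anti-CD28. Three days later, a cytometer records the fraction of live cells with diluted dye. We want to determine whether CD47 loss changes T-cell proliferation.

Begin with what enters the well. Depletion retains whatever its antibodies miss, including immature NK cells lacking CD49b, CD11b and B220. Null spleens contain more of these.

If the CD3+ fraction is p, plating N cells supplies pN T cells. Supplying 200,000 therefore requires N = 200,000/p.

During culture, the NK cells also divide, probably using IL-2 from T cells, and null NK cells divide more. Let f be the contaminant fraction at harvest, and let T and C be the divided fractions of T cells and contaminants. Adding their contributions gives:

Ungated divided fraction = (1 − f) × T + f × C.

Genotype can change both f and C, so this sum can shift while T stays constant.

It follows that both genotypes need viability, CD3, CD4, CD8 and NK1.1 staining twice. Before labeling, measure p and the CD3−CD4−CD8−NK1.1+ share of live singlets. At harvest, measure T within NK1.1-negative CD4+ and CD8+ cells, because activation lowers CD3.

The error's size is not established, so compare gated with ungated values. Since contaminants may also influence T itself, confirm differences using sorted cells.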